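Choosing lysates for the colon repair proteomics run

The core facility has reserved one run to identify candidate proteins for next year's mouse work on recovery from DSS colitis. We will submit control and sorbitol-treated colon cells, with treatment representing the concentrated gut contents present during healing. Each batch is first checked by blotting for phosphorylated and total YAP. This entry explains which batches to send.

Submitting strong responders to the customary 0.2 M sorbitol or more selects the wrong response, since those doses raise YAP phosphorylation while milder stress lowers it.

1. Prepare batches at 0.1 M for 20 minutes, because regenerating colon gains only about 100 mOsm/kg.
2. Require reduced phospho-YAP relative to total YAP, with increased CTGF and CYR61 transcripts in parallel wells, to establish activation.
3. Verify that the reduction needs OXSR1 and survives NLK knockdown, which identifies the mild pathway.
4. Pilot 0 to 0.4 M before submitting, because findings differ between laboratories.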